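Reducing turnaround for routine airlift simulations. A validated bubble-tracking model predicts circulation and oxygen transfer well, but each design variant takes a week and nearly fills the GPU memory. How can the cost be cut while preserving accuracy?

I'd start by shortening the simulated time, then reduce whichever of the grid or the bubbles dominates the cost. Profile a short run at full bubble load and another without bubbles to see where the time and memory go.

The safest large saving is usually to stop simulating the whole oxygenation curve. Once flow and holdup are steady, calculate kLa from local kL and bubble area over five to ten circuits, checking once that it matches your full calculation. If you need dissolved oxygen distributions, solve them afterwards on stored flow fields, retaining turbulent mixing, or in a compartment model. Start variants from a developed solution where the software allows, and stop when the averages are stable to 2 or 3%.

If the fluid dominates, try cells 25% wider. That roughly halves grid memory and, with a proportionally longer time step, cuts fluid cost to about 40%. Keep around ten cells across the draft tube clearances, where much of the loop resistance arises.

If bubbles dominate, remove them as soon as they leave the surface and try parcels of 2, 5 and 10, going towards 50 if accuracy holds. First check that each parcel passes its full force to the liquid, because bubbles supply all the driving force in an airlift. M-Star's usual default scales it by the square root of the bubble count, so even small parcels slow circulation while kLa barely changes. Set its third-law coupling exponent to 1 to match individual tracking. That can be unstable in large vessels, so keep each parcel's gas volume small relative to the volume over which its force is spread. Dropping to 0.9 may restore stability but loses some force. Collision and coalescence calculations can also be expensive, and a fixed size distribution is often adequate in a non-coalescing medium with an unchanged sparger.

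Make one change at a time against the validated case, then test the combination at your lowest and highest gas rates. I'd require circulation time and both riser and downcomer holdup within 5%, and kLa within 10%.

If that is still too slow, screen designs with a one-dimensional loop balance calibrated to your existing runs, or a coarse two-fluid model when geometric detail matters. Save the full model for the best two or three, running them side by side on rented GPUs.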